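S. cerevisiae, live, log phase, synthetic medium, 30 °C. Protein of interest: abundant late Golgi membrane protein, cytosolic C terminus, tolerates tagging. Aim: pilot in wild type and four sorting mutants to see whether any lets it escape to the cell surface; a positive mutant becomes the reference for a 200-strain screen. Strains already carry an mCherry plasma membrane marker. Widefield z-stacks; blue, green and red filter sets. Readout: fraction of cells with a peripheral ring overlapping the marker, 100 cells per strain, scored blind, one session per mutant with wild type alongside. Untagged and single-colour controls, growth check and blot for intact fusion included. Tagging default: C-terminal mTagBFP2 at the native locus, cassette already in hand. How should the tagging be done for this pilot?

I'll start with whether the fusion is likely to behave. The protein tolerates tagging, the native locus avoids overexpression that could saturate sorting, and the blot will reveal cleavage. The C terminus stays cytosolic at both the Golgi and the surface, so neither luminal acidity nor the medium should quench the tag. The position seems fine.

The choice of fluorophore is a separate matter, and I should ask whether I would believe a blue ring if I saw one. The untagged and single-colour strains would tell me it really came from the fusion, and the mCherry marker would tell me it really lay at the surface. Neither would tell me that the sorting mutation put it there. A clean wild type is reassuring only if the tag behaves the same way in every culture.

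I couldn't guess from its properties that mTagBFP2 fails on this point, but limited experimental evidence in yeast suggests that it can. Many of its fusions give sporadic plasma membrane signal, present in one experiment and gone in another, for no identified reason. How often is poorly documented, though green and red versions seem to be spared. With just one session per mutant, I could mistake such an episode for escape and anchor the screen to it.

Having the cassette in hand isn't worth that. I would fuse monomeric GFP to the C terminus at the native locus, leaving mCherry as the surface marker, and repeat any promising mutant with wild type from fresh cultures on two more days before naming it the reference.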